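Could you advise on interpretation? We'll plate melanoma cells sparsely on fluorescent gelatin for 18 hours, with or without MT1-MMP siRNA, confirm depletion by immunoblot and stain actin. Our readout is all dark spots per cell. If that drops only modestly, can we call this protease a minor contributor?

Your count lumps together spots from different locations, and a sharp response in one component fades when added to a stable one. Similarly, resting cells' advantage under stress looks smaller when their comparison group includes cycling cells that have since entered rest. For you, persistent spots under cells could hide the near disappearance of distant ones, and you would dismiss an important enzyme.

Depleting MT1-MMP can cut distant degradation far more than local, probably because the protease travels on secreted vesicles. Draw an actin mask, then report inside spots per degrading cell and outside spots per cell-free area, with density matched. Also track both groups on that same gelatin every 10 minutes for 16 hours, to check whether depleted cells simply travel less and leave fewer footprints.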